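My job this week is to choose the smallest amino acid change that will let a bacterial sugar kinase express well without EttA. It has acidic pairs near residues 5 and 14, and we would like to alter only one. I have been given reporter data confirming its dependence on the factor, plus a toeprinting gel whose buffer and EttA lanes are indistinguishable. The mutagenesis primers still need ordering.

I cannot choose from this gel, since ribosomes that fall off leave no toeprint. ATPase-deficient EttA-EQ2 may capture them at the troublesome pair, even though it also holds some at initiation. I will run buffer, active EttA and EQ2, starting at 5 µM protein, on the native template and versions with each pair neutralised. An internal EQ2 band lost upon neutralisation points to my target, about 15–16 nucleotides upstream. This approach is only lightly tested, and position cannot identify the causal residue, so single substitutions in the reporter will decide the final change.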